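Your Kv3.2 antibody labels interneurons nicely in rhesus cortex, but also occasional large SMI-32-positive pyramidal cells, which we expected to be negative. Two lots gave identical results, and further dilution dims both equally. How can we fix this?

There may be nothing to fix, because those cells could well be large multipolar interneurons, such as parvalbumin basket cells, which can express both Kv3.2 and the neurofilament recognized by SMI-32. Size and SMI-32 alone aren't enough to call them pyramidal. Matching lots and equal dimming fit real labeling, although neither proves specificity.

Go back to your working dilution and co-stain for Kv3.2, SMI-32 and GAD67 or GABA. SMI-32 is mouse IgG1, so choose another host or use a different isotype with subclass-specific secondaries. Parvalbumin is helpful but less decisive, as some large macaque pyramids express it, especially in motor cortex. Take stacks through about twenty of the cells. If they are GABAergic and multipolar, with no dominant apical dendrite, simply score them as interneurons. Some interneurons lack detectable somatic GAD67, so also pair Kv3.2 with neurogranin or CaMKIIα under the same protocol. Multipolar cells lacking that principal-cell marker are probably interneurons too.

If they are pyramidal in shape and carry the principal-cell marker, consider cross-reaction with Kv3.1b, which some large macaque pyramids carry, or real Kv3.2 expression. In situ hybridization for KCNC2 with SLC17A7, or an antibody to a separate Kv3.2 epitope, should distinguish these. If that antibody labels only interneurons, switch to it.

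Should the signal look like cytoplasmic granules glowing in several channels, check an unstained section for lipofuscin and quench it with Sudan Black B.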